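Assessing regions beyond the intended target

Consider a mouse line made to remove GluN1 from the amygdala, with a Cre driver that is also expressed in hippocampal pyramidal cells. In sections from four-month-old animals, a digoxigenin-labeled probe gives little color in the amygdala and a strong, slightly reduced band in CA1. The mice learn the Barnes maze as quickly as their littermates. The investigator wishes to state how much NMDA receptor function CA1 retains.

These observations are compatible with loss in roughly half the neurons. Expressing cells probably mask deleted neighbors in a nonlinear stain, and may suffice for learning. The fraction must therefore be counted in each line. Voltage-clamp individual neurons near −77 mV in magnesium-free solution containing 15 µM glycine and GABA blockers. A cell is positive if slow spontaneous events survive 20 µM NBQX and disappear in 50 µM D-AP5, and negative if it has only fast, NBQX-sensitive events. Sample several mice, confirm that floxed controls score positive, and report negative cells divided by cells tested.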